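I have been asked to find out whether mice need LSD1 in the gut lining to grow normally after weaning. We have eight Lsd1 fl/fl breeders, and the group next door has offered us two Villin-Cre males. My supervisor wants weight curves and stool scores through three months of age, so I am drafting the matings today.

First I must secure a driver that deletes completely: JAX 021504. If those males are Tg(Vil1-cre)20Syr, roughly 10-40% of the epithelium could keep LSD1, probably enough to hide the poor growth and diarrhea of full loss. Other labs' results are mixed, so I will check ours before expanding. I will stain rolls of duodenum, jejunum, ileum and colon from several knockouts for LSD1, with stroma as the positive control. Positive crypts divided by crypts scored must be near zero in each segment and mouse. Recurring patches mean changing drivers.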